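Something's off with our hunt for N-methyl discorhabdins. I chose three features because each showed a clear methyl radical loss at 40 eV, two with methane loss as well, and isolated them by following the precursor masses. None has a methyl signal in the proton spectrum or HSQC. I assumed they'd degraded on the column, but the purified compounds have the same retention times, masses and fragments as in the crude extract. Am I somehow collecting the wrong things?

You're most likely collecting the right features, but they aren't N-methyl compounds. At 40 eV, pyrroloiminoquinones can lose methyl radicals and methane without containing a methyl group, apparently by rearrangement of the core. Unchanged retention times, masses and fragments argue against degradation.

Your isolates already point to the selection rule as the problem. To confirm it, run a known discorhabdin lacking methyl groups under identical conditions. For the next round, I'd do the following.

1. Stop selecting on these losses. Accurate mass separates 15.023 and 16.031 from NH (15.011) and NH2 (16.019), but can't tell you where the carbon came from.
2. Search the crude data for analogues 14.016 above known compounds, with matching shifts in core fragments (normally m/z 249 to 251, plus 77.911 per retained bromine). Discorhabdins have no established N-methyl marker, and the extra carbon could also be O-methyl, S-methyl or a side-chain remnant, so run HSQC on enriched fractions before purifying.
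3. Check the HSQC around 2.8 to 4.2 ppm proton and 30 to 45 ppm carbon. Solvent or water can obscure a methyl, although that's unlikely three times over.
4. If you can get authentic N-methyl discorhabdins, compare them with your isolates from 10 to 60 eV. An earlier, stronger loss may discriminate, but trust it only if several of each kind separate cleanly.

If MS can't discriminate, let methyl singlets guide fractionation and confirm attachment by HMBC. Finish characterising your three isolates too, as they're useful negative controls and could still be new.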